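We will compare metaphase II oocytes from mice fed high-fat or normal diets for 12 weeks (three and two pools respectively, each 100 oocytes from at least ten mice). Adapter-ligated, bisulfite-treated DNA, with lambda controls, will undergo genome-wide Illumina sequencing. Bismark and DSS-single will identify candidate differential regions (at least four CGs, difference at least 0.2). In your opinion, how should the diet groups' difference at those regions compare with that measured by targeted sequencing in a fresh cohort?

Each pool supplies only a few hundred copies of any locus, and ligation and bisulfite treatment lose most of them. Regional estimates will therefore rest on few molecules, with just three versus two replicates. Across the genome, many four-CG regions will cross 0.2 by chance. DSS smoothing helps, but neighbouring CGs often share the same molecules, and lambda checks only conversion.

Because regions are selected for large observed differences, even real effects will tend to be inflated. I expect the fresh cohort to show smaller differences on average, with many near zero and some reversed. Treat the list as candidates, add pools if possible, and report effect sizes from the independent cohort.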